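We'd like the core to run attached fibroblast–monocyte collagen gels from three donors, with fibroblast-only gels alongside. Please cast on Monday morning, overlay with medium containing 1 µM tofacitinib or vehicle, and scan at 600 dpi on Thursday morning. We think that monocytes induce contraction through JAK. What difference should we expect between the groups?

People generally ask whether the fibroblasts contract unaided, but your fibroblast-only gels will settle that. Our query is about relying on Monday's treatment to govern events that only become visible on Wednesday. Living cultures keep changing after a drug goes in, and blocking a pathway at the beginning doesn't guarantee blocking its later contribution.

As booked, expect little difference even if your hypothesis is right. You could abandon a good idea on that result.

In this assay, tofacitinib at 0 h fails to stop contraction, while the same dose at 24 h prevents most of it. TGF-β receptor blockade works the other way round. The evidence is modest and the cause unknown, so we suggest testing both days.

We would add triplicates that stay drug-free until Tuesday morning, then receive 1 µM tofacitinib without a medium change, with vehicle matched on both days. We would also give separate gels 5 µM SB-505124 on Monday as an inhibition control. Please treat the Tuesday group as your main test of JAK.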